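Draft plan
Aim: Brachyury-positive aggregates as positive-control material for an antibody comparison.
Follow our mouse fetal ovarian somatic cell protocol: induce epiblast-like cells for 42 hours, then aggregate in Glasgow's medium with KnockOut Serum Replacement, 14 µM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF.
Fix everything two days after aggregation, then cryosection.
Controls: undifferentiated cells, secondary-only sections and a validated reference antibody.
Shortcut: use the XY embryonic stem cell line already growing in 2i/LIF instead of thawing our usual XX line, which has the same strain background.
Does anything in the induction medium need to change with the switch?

An XY cell leaving 2i/LIF spends the first 42 hours shutting down the naive programme and becoming competent to respond to primitive streak signals. Male lines routinely make this transition. XX cells can leave the naive state somewhat more slowly because they carry two active X chromosomes, so the XY cells may be slightly further along at aggregation. That is unlikely to cost them competence at 42 hours.

Next the cell is dissociated, settles among its neighbours and meets 14 µM CHIR99021 with BMP4. Brachyury is a direct target of Wnt signalling, and this is a strong stimulus, reinforced by the BMP4. Neither that response nor the response to EGF requires a particular sex chromosome complement.

When could the Y chromosome begin to matter? Sry acts in gonadal supporting cell precursors, well after the nascent mesoderm stage. It would be a real concern if the aim were ovarian somatic cells, but these aggregates will be fixed days before that choice arises.

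Could Brachyury have come and gone by fixation? Its expression is transient, and a faster line might be a little past its peak. However, two days under continuing Wnt stimulation falls within the expected window, and a positive control needs only clearly stained nuclei. A mixture of positive and negative cells would serve perfectly well, especially as the antibodies can be compared on neighbouring sections of the same aggregates.

Individual lines do vary in efficiency, though the shared strain background removes one source of that variation. If induction were unexpectedly poor, the validated reference antibody would show it, so a failed differentiation would not be mistaken for a failed test antibody. Undifferentiated cells provide the low-expression comparison, and secondary-only sections reveal background from detection. A separate pilot or dose titration would take about as long as making the material itself.

Nothing in the induction medium needs to change. Use the XY line already growing and fix two days after aggregation, as drafted.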